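Staining brain slices for the reporter protein GFP is supposed to reveal which cells express it. In fixed tissue, though, neurons can shine while astrocytes that also make it barely register. Heating the slices brings the astrocytes out, probably by reopening sites that fixation had closed to the antibody.

Botanists meet something similar in oat grain, where whole cell layers seem to lack the wall component xylan until alkali clears the way for its antibody, probably by stripping acetyl groups. In either field, a faint signal may come from a well-stocked but sheltered target.

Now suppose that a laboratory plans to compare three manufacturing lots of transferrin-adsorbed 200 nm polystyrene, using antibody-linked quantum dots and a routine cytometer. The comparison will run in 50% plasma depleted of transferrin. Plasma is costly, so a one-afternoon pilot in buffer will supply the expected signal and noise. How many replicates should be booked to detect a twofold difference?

That calculation assumes that binding sites are equally open in pilot and experiment. Wherever something new can settle over them, the signal shrinks although the stock is unchanged. Plasma proteins, loosely gathered around the particles, probably obstruct the probe much as fixation and acetyl groups are thought to. The pilot would promise too much signal, and real differences between lots could sink into background. Nor can this cover simply be removed, since behaviour in plasma is what is being compared.

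The number of replicates must wait for a pilot in plasma. Even after depletion, expect only 5–20% of the buffer fluorescence from particles that retain their epitopes, and make sure that one twentieth would be distinguishable from background. Use about 10¹¹ particles/mL throughout, so that the laser catches many per event, and titrate the probe to saturation in both media. Budget for two controls per lot: particles washed after plasma exposure and labelled in buffer, to test retention, and particles labelled, washed and then put into plasma, to test detection. Then calculate the replicates from the plateau and variability measured in plasma.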